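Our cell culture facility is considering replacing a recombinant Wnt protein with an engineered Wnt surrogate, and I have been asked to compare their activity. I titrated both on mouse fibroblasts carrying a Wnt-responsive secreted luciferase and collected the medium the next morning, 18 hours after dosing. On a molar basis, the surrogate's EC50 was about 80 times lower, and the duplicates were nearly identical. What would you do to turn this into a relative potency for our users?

First find out whether that 80-fold survives a change of incubation time. Your signal sums hours of secretion, so the slower protein may still be gaining ground when the faster one has leveled off. Duplicates at one endpoint cannot detect that, and I know of no dependable correction factor.

Set up parallel, complete titrations for 8, 18 and 24 hours, diluting far enough to follow a hundredfold EC50 decrease. Make sure the shortest incubation gives a clear floor and ceiling.

Divide the Wnt EC50 by the surrogate EC50 at every time. Across independent repeats, test whether log(late ratio / early ratio) differs from zero. If so, extend the series to see whether the drift ends.

Alongside this, compare how quickly signaling begins. Apply each protein at its 18-hour EC80 and follow LRP6 phosphorylation, corrected for loading, for several hours. A later rise shows a delay without explaining it.

Give users a single potency for the tested period if the ratio holds steady. If it drifts, give them a table by incubation time.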